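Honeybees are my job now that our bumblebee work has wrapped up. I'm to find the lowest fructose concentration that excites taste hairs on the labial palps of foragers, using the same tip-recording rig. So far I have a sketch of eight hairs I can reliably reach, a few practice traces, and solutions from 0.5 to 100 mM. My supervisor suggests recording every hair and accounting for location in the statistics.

These traces arise when a solution touches a hair, so any spike could be a response to the water as well as the fructose. On the Bombus terrestris galea, A-type hairs 4–6 fire more to water than hairs 1–3, with spikes that can't be sorted from the sugar neuron's. Solutes suppress that firing, so subtracting a blank or adding a location term understates the sugar response. There, the answer is to use hairs 1–3.

That numbering has slim support even in bumblebees, and I can't transfer it to honeybee palps. I need my own map first.

I'll touch all eight hairs with water in pilot bees. Then I'll run a lactose series, checking that it doesn't stimulate these hairs, to see whether background falls with concentration. If some positions carry unsortable, suppressible water firing, I'll exclude them and commit to the same quiet hairs in every bee before looking at fructose. If all are quiet, I'll keep all eight. Only then will I test each concentration against water, nesting hair within bee and correcting for multiple comparisons.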